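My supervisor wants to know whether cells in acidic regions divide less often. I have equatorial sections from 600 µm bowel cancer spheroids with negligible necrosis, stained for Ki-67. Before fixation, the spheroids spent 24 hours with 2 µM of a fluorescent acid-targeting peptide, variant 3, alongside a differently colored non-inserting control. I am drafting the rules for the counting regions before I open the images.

After a day, acid-dependent retention of pHLIP variant 3 outweighs its limited penetration. I should therefore expect a core far brighter than the moderate, nonspecific rim, with a trough roughly 50-100 µm deep. Rules assuming inward fading would misplace my regions, and a low threshold would merge rim with core. I will plot both channels against depth, score Ki-67 where only pHLIP rises beyond the trough, and compare that with the outer zones. Only one line supports this pattern, so I will check that our cores lack control signal.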